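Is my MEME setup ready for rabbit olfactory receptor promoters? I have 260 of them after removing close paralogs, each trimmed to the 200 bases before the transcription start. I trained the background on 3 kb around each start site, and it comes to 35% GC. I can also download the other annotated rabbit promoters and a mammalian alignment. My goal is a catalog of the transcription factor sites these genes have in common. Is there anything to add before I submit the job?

Best answer: Yes, download those other promoters and submit a twin job using the full set as background. At 35% GC, your model expects so many AT-rich words that true homeodomain sites may go unreported. Keep your original job too, since neither background is always best, and pool what they find. Deal with base composition after discovery, through separate tests of enrichment against dinucleotide-preserving shuffles, proximal versus adjacent upstream counts, and conservation against other promoter bases. Correct for how many motifs you test. Trust triple passes most, but look for narrow positional peaks among the rest.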